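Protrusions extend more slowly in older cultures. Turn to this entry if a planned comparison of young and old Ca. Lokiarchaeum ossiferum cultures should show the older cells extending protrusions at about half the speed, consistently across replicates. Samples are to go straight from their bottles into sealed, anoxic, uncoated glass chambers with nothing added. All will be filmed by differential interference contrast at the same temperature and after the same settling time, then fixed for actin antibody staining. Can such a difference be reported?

Yes, report it as a difference between young and old cultures.

A twofold drop deserves suspicion when the slower movies come from live fluorescent staining. In L. ossiferum labelled with the actin probe FastAct and imaged under 640 nm light, measured protrusion growth is something like half that in unstained cells. Comparing a stained sample with an unstained one can therefore suggest a biological difference that is not there.

Here, both age groups are filmed with nothing added. They receive no probe, staining incubation or fluorescence excitation, and the antibody arrives only after the movement has been recorded. Differential interference contrast of unstained cells is already the right way to obtain native rates.

Analyse the movies as usual. Divide the length each protrusion gains by the time it spends growing, average within cells and then within cultures, and compare the age groups with independent cultures as replicates. Use the antibody images to describe where actin lies, and present the speed difference with its confidence interval.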